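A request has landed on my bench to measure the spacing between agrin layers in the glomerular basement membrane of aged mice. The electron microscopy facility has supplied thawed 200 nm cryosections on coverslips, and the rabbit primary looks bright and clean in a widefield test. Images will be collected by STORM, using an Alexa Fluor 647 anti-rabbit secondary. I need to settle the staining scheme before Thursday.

Agrin in this matrix makes me pause, because gold secondaries can label it very sparsely, probably being too bulky to penetrate well. For immunogold I would insert an unconjugated bridging antibody and direct the gold against that.

But my readout is STORM, and the secondary carries a small dye. There is no gold to get in, and fluorescence already detects the target on these sections. A third layer would put the signal up to 10–15 nm farther from the epitope without solving any problem. I will stay with two.

I will quench with 50 mM glycine, block in 2% BSA/PBS, and leave the primary on overnight at 4°C. After three PBS washes, I will apply the fluorescent secondary for about two hours in the dark, wash again, postfix, and image in switching buffer. One coverslip will get no primary.

For analysis, I will correct drift, choose stretches cut squarely across the membrane, and measure the peak separation in perpendicular profiles, summarizing the values for each mouse.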